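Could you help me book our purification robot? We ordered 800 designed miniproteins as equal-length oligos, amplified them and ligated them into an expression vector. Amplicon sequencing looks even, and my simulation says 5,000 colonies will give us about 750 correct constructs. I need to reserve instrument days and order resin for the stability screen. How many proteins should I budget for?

Cloning can badly skew an even pool, so 750 is your best case. Allow for only about 400 until you measure; no dependable correction factor exists. Scrape and sequence plates holding far more than 5,000 colonies, saving sister plates for picking. Sum 1 − (1 − u·p·q)^5000 over designs, where p is each design's scraped frequency, q its perfect fraction and u the usable-pick fraction, the last two from pilot clones. Book for that total. If it is too low, reclone or reorder the depleted designs, because extra picking barely recovers them.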